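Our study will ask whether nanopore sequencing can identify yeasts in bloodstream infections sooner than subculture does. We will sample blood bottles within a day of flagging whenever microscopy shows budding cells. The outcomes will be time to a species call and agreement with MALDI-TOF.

Human sequence will be excluded during analysis, by alignment to the human genome. We will not deplete it physically, because mostly microbial broth allows only about a 1.6-fold gain, while impure depleted extracts can disable flow cells. Untreated broth will undergo BiOstic extraction with inhibitor removal. Extracts with A260/230 below 2.2 will receive a 1.8× bead cleanup and be pooled only if they then pass.

Yeast cultures may contain proportionally more human DNA, so a pilot will measure the host fraction h and the maximum gain, 1/(1−h). Depletion will be reconsidered only if host DNA limits coverage.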